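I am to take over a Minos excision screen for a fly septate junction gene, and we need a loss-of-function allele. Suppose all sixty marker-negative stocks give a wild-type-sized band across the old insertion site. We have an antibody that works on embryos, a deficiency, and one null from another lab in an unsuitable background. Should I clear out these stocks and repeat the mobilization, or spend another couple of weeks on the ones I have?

Writing "no mutants" in my notebook could mean throwing away the allele I need. Minos can leave completely, with no coding change, and the line can still have no detectable protein. My bands describe only the DNA between two primers.

Nobody has established how often this happens, so I can't count on a find. Still, PCR has given me nothing, and that justifies staining all sixty. A handful of normal stains wouldn't clear the rest.

First I'll confirm that the antibody signal disappears in null embryos. Then I'll stain homozygotes from each stock, with wild type and the null in every batch. Anything repeatedly faint gets crossed to the deficiency and the outside null, and scored for staining and junction defects. If it complements, I'll suspect the background or my staining. If it fails, I'll keep it, try cDNA rescue, and sequence the region, introns included, watching for rearrangements. Blank staining won't tell me whether it is null or strongly hypomorphic.

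My control must pass the stain too. The stocks stay until each has been examined.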